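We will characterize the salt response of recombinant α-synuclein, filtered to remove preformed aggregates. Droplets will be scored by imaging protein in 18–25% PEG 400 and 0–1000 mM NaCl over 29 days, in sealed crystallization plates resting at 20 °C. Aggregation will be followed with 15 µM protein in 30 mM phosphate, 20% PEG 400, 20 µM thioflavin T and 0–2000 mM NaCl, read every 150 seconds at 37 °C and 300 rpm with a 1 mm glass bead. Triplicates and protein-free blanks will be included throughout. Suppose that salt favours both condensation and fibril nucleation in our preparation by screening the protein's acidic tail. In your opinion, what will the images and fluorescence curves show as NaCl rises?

Your plate format comes from crystallizing folded proteins, and it relies on the drop's composition being known and its contents being recognizable. Disordered α-synuclein can form droplets that later gel or fibrillate, so a month-old image may show an aged condensate. That affects how you describe late wells, but is unlikely to erase the salt trend in when and where droplets first appear.

Thioflavin T is most straightforward for comparing amyloid in a constant buffer, where brightness tracks fibril mass. Across 0–2000 mM NaCl, dye binding, fibril structure and clumping can all change, and protein-free blanks won't correct for that. Plateau heights could therefore mislead. However, a change in brightness mostly rescales a curve, leaving its half-time intact, and 20 µM dye should adequately report on 15 µM protein.

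I also considered whether comparing warm, shaken samples with cool, still ones could manufacture a salt effect. Heat and the bead will greatly accelerate aggregation, but each salt series has constant conditions, and the tail is negatively charged at both temperatures. The mismatch would have to reverse the effect of screening to change the prediction, which is unlikely. It only prevents you from equating thresholds and timescales, or concluding that droplets cause the fibrils.

As NaCl rises, you should see droplets appear earlier, in greater amounts and at lower PEG concentrations, provided your protein concentration reaches the phase boundary. Some may become irregular or fibrous by day 29. The fluorescence curves should be sigmoidal, with shorter lags and half-times, while the blanks stay flat. Expect most of the screening effect within the first few hundred millimolar, since the screening length is already only about 0.5 nm by then. Changes at molar salt will increasingly reflect other effects, such as salting out, and final fluorescence need not rise in order.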